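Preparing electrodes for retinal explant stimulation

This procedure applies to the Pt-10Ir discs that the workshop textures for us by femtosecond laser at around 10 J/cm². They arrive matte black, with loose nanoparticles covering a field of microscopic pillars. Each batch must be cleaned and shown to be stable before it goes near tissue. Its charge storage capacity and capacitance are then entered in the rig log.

1. Keep the discs out of the sonicator. Even a one-minute ethanol treatment can detach 5–10 µm portions of texture, reducing both logged values without making the discs look damaged.

2. Record SEM landmarks near 1,000×, 5,000× and 20,000×. You need these originals to recognize losses.

3. Fix each disc down and apply CO₂ snow at about 30° to the stage. It stabilizes about as well as sonication and typically leaves more capacity.

4. Revisit the landmarks, and adopt the lightest distance and time setting that clears the particles. Restraint matters because snow also dislodges pieces up to 2–4 µm.

5. Give at least three cleaned and three untreated discs 45 voltammetry cycles in phosphate-buffered saline, from −0.6 to 0.8 V against Ag/AgCl at 50 mV/s, then image again. Cycling releases loose material, so cleaned discs should alter far less. This brief check does not establish service life.

6. Log ∫|I|dt for one cycle and Randles-fit capacitance, each divided by geometric area. Impedance at 1 kHz hardly distinguishes cleaning methods. Do not favor untreated discs for their higher storage, since some of it sits on unstable particles.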